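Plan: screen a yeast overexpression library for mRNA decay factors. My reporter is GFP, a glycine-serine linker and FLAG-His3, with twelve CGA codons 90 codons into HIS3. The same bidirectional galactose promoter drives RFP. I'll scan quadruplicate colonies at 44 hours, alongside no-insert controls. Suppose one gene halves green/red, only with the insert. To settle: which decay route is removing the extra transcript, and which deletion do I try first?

I'll start by following one ribosome along this message. It makes GFP, continues through the linker and FLAG, and stalls 90 codons into HIS3. A glycine-serine linker does not release the upstream protein, so GFP is still tethered to the stalled ribosome. Trailing ribosomes collide with it, Hel2 marks the collision, and Slh1 splits the subunits. Ltn1 then ubiquitinates the trapped chain, which has plenty of exposed lysines, and the proteasome destroys it, GFP included. This takes roughly minutes, comparable to or faster than GFP maturation.

So could green fall without any extra transcript being lost? I think it easily could. The signal at 44 hours comes from the minority of chains that read through or escape destruction. If, for illustration, that fraction fell from 10% to 5%, green would halve with mRNA unchanged. Stronger stalling, better stall recognition or more efficient chain disposal could all do this. My controls cannot exclude it, because neither RFP nor the no-insert protein passes through this pathway. Protein quality control would be just as insert-specific as mRNA decay.

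I therefore can't name a decay route, because I haven't shown that extra transcript is being removed. I'd first run a northern for reporter against RFP mRNA, with and without overexpression, and my first deletion would be LTN1. If green rebounds and the gene's effect disappears while RNA stays unchanged, the hit acts through nascent-protein disposal. For the screen, I'd replace the linker with a 2A peptide so that GFP is released before the stall. Only if RNA really falls would I delete XRN1, the main route for such messages, followed by CUE2 to test cleavage.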